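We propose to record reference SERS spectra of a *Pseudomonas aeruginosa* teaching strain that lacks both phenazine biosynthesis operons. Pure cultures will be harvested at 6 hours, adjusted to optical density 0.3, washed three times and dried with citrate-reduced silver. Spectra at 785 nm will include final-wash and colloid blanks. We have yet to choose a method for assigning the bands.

Medium can imitate bacterial bands, but your final-wash blank will reveal that. The design also damages cells after rinsing them, which can bring a normally exported product back into the measurement. For that to happen, the cells must have made the product.

In pigmented strains, drying probably releases pyocyanin, which can swamp the spectrum at your chosen 6 hours, though it is insignificant at 3 hours and at 24, when the broth is blue-green. Pale broth alone would therefore not reassure me.

The genotype does. Without either operon, your strain cannot make pyocyanin or its phenazine precursors, and a pure culture has no other source. Keep the 6-hour harvest and assign bands in the ordinary way. Record guanine, adenine and uracil on your colloid, look near 663, 735 and 799 cm⁻¹, and confirm each match across the whole pattern.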